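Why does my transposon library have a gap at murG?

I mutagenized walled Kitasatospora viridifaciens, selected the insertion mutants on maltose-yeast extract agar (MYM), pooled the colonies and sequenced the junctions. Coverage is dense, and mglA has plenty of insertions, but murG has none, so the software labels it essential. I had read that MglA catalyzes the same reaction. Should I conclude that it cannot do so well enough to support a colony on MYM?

No, because your library contains only mutants that could get started on MYM. A murG null can fail at that stage yet grow normally on the same agar once established. Deeper sequencing cannot find mutants that were never recovered.

Make fresh insertions, or a targeted deletion, and select directly on high-sucrose LPMA (L-phase medium). Replating your existing pool would come too late. The recipe is 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, supplemented after autoclaving with 25 mM magnesium chloride and 5% horse serum.

Incubate at 30°C for a week or two, and purify candidates on LPMA as well. Use sensitive PCR to rule out surviving intact murG, since an insertion may occupy only some chromosomes. Then shift independent isolates to MYM without delay, before wall-free variants are favored, and look for hyphae and spores after a week.

This rests on qualitative evidence from targeted deletion of this one gene. Include a matched MYM selection, and remember that insertions can also disturb downstream genes.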